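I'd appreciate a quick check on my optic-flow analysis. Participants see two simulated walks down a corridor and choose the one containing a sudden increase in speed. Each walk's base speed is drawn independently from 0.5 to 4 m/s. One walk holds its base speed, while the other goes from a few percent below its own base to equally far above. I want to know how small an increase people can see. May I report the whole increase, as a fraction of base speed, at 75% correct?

Your base speeds vary independently over a range that dwarfs the increases, so comparing how the two walks start or finish is practically useless. Whole-step scoring misleads when the step straddles a speed shared with the other interval, because people can then answer from a between-interval difference half as large. Your participants have to judge the change within a walk.

Go ahead as planned. Fit each person's accuracy against (v_end − v_start)/v_base, with chance fixed at 50%, and report the 75% point with a confidence interval. State the denominator and the base-speed range.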